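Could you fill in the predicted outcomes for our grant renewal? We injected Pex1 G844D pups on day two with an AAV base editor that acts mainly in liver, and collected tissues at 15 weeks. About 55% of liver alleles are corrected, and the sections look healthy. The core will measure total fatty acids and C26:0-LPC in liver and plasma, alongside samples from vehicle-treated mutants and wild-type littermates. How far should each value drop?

A quick forecast that everything normalizes would probably be wrong for C26:0-LPC in both liver and plasma. Healthy-looking, well-edited liver can retain untreated levels for months. I would enter these predictions:

- C26:0-LPC will show roughly no reduction in either sample type.
- Total liver C26:0 will approach wild type.
- Total plasma C26:1 will fall substantially, but total plasma C26:0 only mildly.
- Phytanic and pristanic acids, which come from food, will normalize in both.

The first two statements are compatible because hydrolysis combines C26:0 from many lipids, concealing a small species that stays high. LPC also depends on phospholipid synthesis, remodeling, clearance and perhaps supply from unedited tissues. Which of these keeps it elevated is unknown.

When the numbers arrive, calculate (vehicle − treated) / (vehicle − wild type), with a confidence interval, for each marker that separates your controls. If the responsive lipids and peroxisomal ABCD3 recover along with histology, flat LPC does not indicate failed correction. Tell reviewers that these forecasts rest on a single model and extend only to about four months.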